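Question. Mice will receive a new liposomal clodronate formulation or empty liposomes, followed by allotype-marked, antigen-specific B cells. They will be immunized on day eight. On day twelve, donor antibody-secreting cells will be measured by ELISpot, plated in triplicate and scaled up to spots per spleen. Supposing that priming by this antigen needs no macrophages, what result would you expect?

Model answer. Predicting equal responses would assume that the treatment changes nothing relevant except its nominal target. An agent that also weakens another support of the outcome will produce a drop, however little the target matters. In flowing blood, GsMTx-4 is used to block force-sensing channels, but it also inhibits a clot-promoting ATP receptor, so smaller clots cannot be credited wholly to the channels.

Spots per spleen reflect both how well B cells respond and how many are present. Clodronate liposomes can greatly diminish the whole splenic B cell pool, even after this interval. Fewer spots are therefore quite possible with normal priming, and would falsely suggest a macrophage requirement. The cause is unknown and reports are mixed, so for a new formulation this remains a suspicion to test.

Count total B cells by flow cytometry with beads in an aliquot of each suspension, and report any overall loss separately. If the pool has contracted, express the response as spots per million B cells plated from that spleen. Confirm in unimmunized recipients that treatment leaves donor frequency unchanged. Provided that it does, intact priming should give similar normalized values, even where spots per spleen fall.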